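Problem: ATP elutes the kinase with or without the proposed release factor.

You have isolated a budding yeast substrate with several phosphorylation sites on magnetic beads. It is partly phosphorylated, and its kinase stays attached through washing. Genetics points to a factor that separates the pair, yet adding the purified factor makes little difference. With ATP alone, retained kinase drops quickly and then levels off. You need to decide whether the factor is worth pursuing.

Likely cause: A kinase that has just transferred phosphate holds ADP, and your factor may control its departure. Nucleotide-free lysis and washing can remove that ADP while the proteins stay together. ATP then skips the slow step, leaving the factor nothing to accelerate. Put the ADP back before dismissing the factor or searching the extract for an inhibitor.

Remedy:

1. Transfer the washed beads to 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Incubate half with 10 µM ADP and half without. Extend loading until ATP-only release stops decreasing. Never follow loading with a nucleotide-free wash.
3. Treat portions of each half with buffer, 100 µM ATP, factor, or ATP plus factor. If the factor has several components, also test them singly.
4. Titrate the ADP:ATP ratio for your kinase, then hold it constant across preloaded reactions, because free ADP competes with ATP.
5. Begin at 16 °C, sampling from zero to 15 minutes. Longer, warmer incubations may allow release without ATP.
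6. Divide retained kinase by bead-bound substrate and normalize to time zero. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the resistant fraction.
7. Replace ATP with nonhydrolyzable AMP-PNP to see whether binding alone suffices.

Interpretation: Your drop and plateau may reflect empty and ADP-bound kinase, with 1 − P roughly giving the empty share. If so, loading should shrink the drop, and a true release factor should restore release.

Limits: Support comes from bead assays on a single complex, with occupancy inferred, so confirm the mechanism by measuring ADP dissociation. Loading is unlikely to help if catalysis has not occurred or ADP departure is not rate-limiting. If it changes nothing, turn to missing partners, membranes or phosphatases.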